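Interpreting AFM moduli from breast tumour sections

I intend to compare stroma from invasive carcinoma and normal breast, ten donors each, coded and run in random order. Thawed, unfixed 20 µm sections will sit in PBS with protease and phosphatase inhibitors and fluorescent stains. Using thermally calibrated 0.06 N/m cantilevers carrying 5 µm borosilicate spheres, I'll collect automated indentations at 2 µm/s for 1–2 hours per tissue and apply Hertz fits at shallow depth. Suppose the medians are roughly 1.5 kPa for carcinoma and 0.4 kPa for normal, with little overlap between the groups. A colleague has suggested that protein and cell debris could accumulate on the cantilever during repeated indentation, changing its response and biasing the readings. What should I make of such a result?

You should take it as good evidence that carcinoma stroma is stiffer than normal breast stroma, by nearly fourfold under your measurement conditions. Debris on the probe is not a credible explanation for a difference of that size.

Probes do pick up material from unfixed tissue, so the question is how far that could move the fitted modulus. An adsorbed protein film is nanometres to tens of nanometres thick and very soft compared with the cantilever, so it leaves the spring constant essentially unchanged. Its added mass is irrelevant to indentation as slow as 2 µm/s. It also barely alters the size of a 5 µm sphere. At a given force and depth, the Hertz modulus varies inversely with the square root of the radius, so even a 10% error in radius changes the result by only about 5%. Explaining a 3.75-fold difference that way would require roughly a fourteenfold change in radius.

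A larger lump of debris can distort individual measurements, but it tends to show up as unusual adhesion, an indistinct contact point or a poor fit, and such curves are discarded in ordinary quality control. Your design also protects the comparison. Because the samples are coded and run in random order, contamination that builds up from one sample to the next falls on both groups and mainly adds scatter. Fouling specific to one tissue type would have to be severe and consistent across nearly all ten of its donors to produce such clean separation, and a soft coating gives no obvious route to that.

Summarise each donor with one median, compare the ten donors in each group, and report roughly 1.5 versus 0.4 kPa as apparent elastic moduli of thawed sections at this indentation speed. The direction and size are consistent with the collagen deposition and cross-linking typical of invasive breast cancer.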